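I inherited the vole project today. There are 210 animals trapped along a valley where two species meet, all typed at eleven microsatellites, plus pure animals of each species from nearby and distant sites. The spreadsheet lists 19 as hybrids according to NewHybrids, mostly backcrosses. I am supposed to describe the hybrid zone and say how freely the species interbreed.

First I need to know whether there is a hybrid zone. Panels this small can mislabel roughly a tenth of pure animals, which could explain all 19. That figure is loosely established, so I'll simulate parentals and crosses from our references, keeping our settings, and find the fraction f of parentals called hybrids. Does 19 clearly exceed 210 × f, allowing for uncertainty? Do the same voles stay flagged in Structure at K = 2, in subsets and without references? I'll call them putative until those checks, and ideally thousands of SNPs, agree.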